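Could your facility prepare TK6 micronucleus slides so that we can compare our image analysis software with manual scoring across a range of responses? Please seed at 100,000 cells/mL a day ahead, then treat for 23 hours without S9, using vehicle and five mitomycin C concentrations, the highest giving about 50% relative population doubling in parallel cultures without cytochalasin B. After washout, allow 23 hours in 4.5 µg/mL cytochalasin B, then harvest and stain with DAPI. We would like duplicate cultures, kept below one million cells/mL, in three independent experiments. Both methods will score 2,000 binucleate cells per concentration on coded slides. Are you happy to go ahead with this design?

TK6 cells double in roughly 12 to 16 hours, so 100,000 cells/mL becomes about 300,000 to 400,000 at dosing. By washout, vehicle cultures could reach 0.8 to 1.5 million if left alone. Is crowding a problem, then? The design already specifies staying below one million, which routine dilution at dosing or washout achieves. Once cytochalasin B blocks division, cell numbers largely stop rising.

Will enough cells become binucleate? The 23-hour block spans about one and a half to two normal cycles, and 4.5 µg/mL is within the usual working range. At the top dose, cells cycling at half speed would still cover most of a cycle, so a substantial fraction should pass through mitosis. Some control cells will become multinucleate, but rejecting those is a legitimate part of the task for both scorer and software.

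Cell supply is far in excess of need. Even a few millilitres contain around a million cells, and a binucleate fraction of only 10% would leave a hundred times the thousand required from each duplicate.

Could the damage disappear before harvest? Treatment lasts longer than a normal cycle, and mitomycin C crosslinks can go on producing breaks after washout. Repair and earlier divisions may alter the final frequency, but both methods see the same resulting slides. Likewise, population doubling is properly measured in cultures without cytochalasin B, where counts still reflect division. Mitomycin C needs no S9.

Are the counts large enough to compare methods? A background near 1% gives about 20 micronucleated cells per 2,000, with counting noise of four or five. A severalfold induction gives 60 to 100 or more, well clear of that. Six treatment levels across three experiments provide eighteen paired values over the response range, with coding protecting against scorer expectation and DAPI suiting both readouts.

Yes, we are happy to go ahead with the design as written.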